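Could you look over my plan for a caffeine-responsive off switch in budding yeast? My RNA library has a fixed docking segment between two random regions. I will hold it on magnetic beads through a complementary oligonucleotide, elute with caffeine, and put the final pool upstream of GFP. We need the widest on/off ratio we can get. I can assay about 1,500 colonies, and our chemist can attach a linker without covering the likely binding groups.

Split your library, and give half to column SELEX on immobilised caffeine. Your bead protocol enriches switches well, but an RNA whose own fold occupies the docking segment barely loads, however well it would regulate. A column can keep it.

Assay about 100 colonies per pool. When the bead-derived hits start repeating, devote all remaining wells to late column rounds, even if their median response is flat. Catching a one-in-250 switch with 95% probability takes about 750 colonies. Nobody can promise a better switch on the limited evidence, so retransform any outlier and compare it directly.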